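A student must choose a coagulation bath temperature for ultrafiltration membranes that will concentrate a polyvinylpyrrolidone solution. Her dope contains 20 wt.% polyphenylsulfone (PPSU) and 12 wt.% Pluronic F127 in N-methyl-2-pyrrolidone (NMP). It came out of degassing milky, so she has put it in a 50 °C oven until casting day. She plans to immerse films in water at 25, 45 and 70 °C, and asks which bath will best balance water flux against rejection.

**1. Will the dope in the oven give a fair comparison?**

No. This mixture separates on heating. With 20 wt.% PPSU and 10–15 wt.% F127, it is two-phase from 20 °C to about 200 °C, near the boiling point of NMP, so no oven setting will clear it. Films cast from it could differ because of how far the dope had separated, which would confuse the effect of the bath.

**2. How should she prepare it?**

She should finish all heating first, dissolving at 120 °C for about 5 hours with vigorous stirring and degassing in the closed flask at 60 °C for about 12 hours. Her existing batch can continue from there. She cools it to room temperature, gently remixes any layers, and **chills it, sealed, to about −16 °C**. Gelling is no reason to discard it. The necessary hold is not established, so she can start with overnight and compare aliquots.

She then lets the sealed flask return to 20–25 °C without heating, allowing a few hours. The dope should be transparent and flow smoothly, with no layers or lumps. Remaining haze calls for longer chilling. She casts promptly, with the glass and blade at room temperature, because the solution is metastable and stays clear only because separation is slow to resume. Watching a spare aliquot for turbidity tells her how long she has.

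**3. Which bath should she then favor?**

At this loading, a hot bath generally raises flux, at most to nearly double, while costing roughly five to ten percentage points of rejection for 40 kDa polyvinylpyrrolidone. Thermal demixing alongside solvent exchange is the proposed reason. She should favor 25 °C if retaining the polymer matters most, and a warmer bath if throughput does. The evidence is limited and grades may differ, so she should measure both properties on her own films.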